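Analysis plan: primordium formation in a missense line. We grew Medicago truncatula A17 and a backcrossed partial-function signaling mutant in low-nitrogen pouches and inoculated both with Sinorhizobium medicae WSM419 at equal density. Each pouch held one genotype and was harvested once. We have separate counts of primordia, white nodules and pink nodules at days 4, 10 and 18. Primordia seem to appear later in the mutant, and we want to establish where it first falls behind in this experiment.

An early lag in a weak mutant can be misleading when the rhizobium suits the host poorly, as S. meliloti 1021 does A17. Such a partner can exaggerate the delay while wild-type timing looks normal, and the remedy is a comparison with a highly compatible strain. These plants received WSM419, which is already highly compatible with A17. A poor partner does not explain the lag, so we will analyze the existing counts without further inoculations.

The pouch will be the experimental unit. For each class of structure, we will fit a negative binomial model to pouch totals, with genotype, day and their interaction as predictors and log plant number as an offset. We will also analyze the sum of all three classes, since primordia leave their category as they mature. Mutant-to-wild-type ratios will be given with 95% confidence intervals.

If the deficit is present at day 4 and narrows afterward, we will conclude that primordium formation is delayed with WSM419 under these conditions.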